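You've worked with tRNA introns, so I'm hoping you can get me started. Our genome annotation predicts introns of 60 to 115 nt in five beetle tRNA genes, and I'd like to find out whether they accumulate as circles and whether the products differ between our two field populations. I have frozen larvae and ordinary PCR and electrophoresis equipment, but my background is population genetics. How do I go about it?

I'd start with RT-PCR using outward-facing primers within each intron, then Sanger sequence the products. These primers face each other only once the intron's ends are joined, so they detect circles with equipment you already have.

First check the predicted boundaries with tRNAscan-SE, and sequence the five loci from about ten larvae per population using unique flanking primers. Polymorphisms under a primer could otherwise masquerade as differences in abundance. Design the outward pairs nearly back to back in conserved sequence, away from the expected junction.

Extract RNA from at least five stage-matched larvae per population, individually, grinding them frozen and adding TRIzol before they thaw. Precipitate the RNA, since many columns lose molecules below 200 nt. Use gloves and RNase-free tubes, treat with DNase, and reverse transcribe 0.5 to 1 µg with random hexamers, as oligo(dT) will miss circles. Run about 30 PCR cycles, annealing at 55 to 60 °C, and resolve on 3% agarose or 8% polyacrylamide. Include no-RT, water and genomic DNA controls, plus U6 to check the cDNA.

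Expect a product near the intron's length, often with a ladder above it because reverse transcriptase travels repeatedly around the circle. Clone the products before sequencing, since direct reads lose the first 30 or so bases. A join between the intron's two ends is your evidence. Strengthen it by showing that the signal survives RNase R while a linear mRNA disappears. If nothing amplifies, try an intron-specific RT primer and a thermostable enzyme at 55 °C. Drosophila RNA, with its known circle tric31905, makes a good positive control.

Process both populations together and compare sequences and junctions first. Ordinary PCR only hints at abundance, so follow up apparent differences with junction qPCR or a northern blot. On a northern, a shifted band or doublet need not mean different splicing. Circles may stay partly folded in urea gels, so a few substitutions could move a band without changing its length. Judge splice sites from the junction sequences of several clones per population. Field differences can reflect diet or temperature, so you would need common rearing before calling an abundance difference genetic.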